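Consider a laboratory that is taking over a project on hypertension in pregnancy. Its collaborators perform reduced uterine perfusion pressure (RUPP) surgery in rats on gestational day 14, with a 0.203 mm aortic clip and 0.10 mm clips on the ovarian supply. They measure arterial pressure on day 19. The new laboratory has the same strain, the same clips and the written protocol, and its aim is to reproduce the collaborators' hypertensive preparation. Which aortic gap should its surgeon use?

Use the 0.203 mm clip, just as the protocol says.

You would have reason to change it if the experiment called for a moderate, specified fall in aortic flow. People often attach a figure of 40% to this model, yet customary clips nearly close the aorta when they go on, removing roughly 85% of distal flow or more. Someone who needed an immediate 35–40% reduction would begin near 0.43 mm and calibrate with a flow probe.

But look at what this laboratory wants. It has set out to reproduce an established preparation, and the tight clip is part of that preparation. No flow percentage enters into its question. A wider gap would change the insult and might not produce the same hypertension.

So the work goes ahead in the ordinary way. First, check the clip gaps against spacers, and use dams in the collaborators' weight range. Second, allocate animals at random to clipping or sham surgery. Third, on day 14, place the aortic clip below the renal arteries and above the iliac bifurcation, and add the ovarian clips as written. Give the shams the same anesthesia and dissection without clips.

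Fourth, examine the hindlimbs during recovery and daily afterward. Paraplegia is a recognized complication, affecting something approaching one animal in ten, so agree on humane endpoints beforehand. Fifth, on day 19, measure arterial pressure by the collaborators' technique and count live and resorbed fetuses. Be prepared to lose half the litter or more.

Finally, subtract the mean sham pressure from the mean pressure of the clipped dams, give a confidence interval, and see whether the rise agrees with your collaborators' experience. In the paper, state the gap, account for every excluded animal, and describe the restriction as severe.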